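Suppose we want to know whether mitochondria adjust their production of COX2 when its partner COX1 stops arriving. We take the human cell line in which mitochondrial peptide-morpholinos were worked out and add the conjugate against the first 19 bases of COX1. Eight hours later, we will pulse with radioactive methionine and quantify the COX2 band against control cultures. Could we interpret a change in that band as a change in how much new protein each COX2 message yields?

That interpretation assumes the amount of message stays about the same, so ask when the assumption fails. It fails for COX1 itself. In these cells, the 5′ conjugate quickly reduces its own target RNA, and you would have to measure that loss before discussing output per message. It also becomes less safe around day three, when the other mitochondrial transcripts edge downward. And if you substituted a mitochondrial ribosome inhibitor, you would need to check the RNA response in your own cultures, since laboratories get different answers with those drugs.

Now look at our design. We are asking about COX2, which the oligo doesn't target, at eight hours. In this line, untargeted mitochondrial messages remain roughly constant through the first two days of COX1 silencing. Our assumption is sound.

So we do the familiar thing. We suppress cytosolic translation with emetine during the pulse, confirm that the COX1 band has faded, and correct the COX2 signal for total protein loaded. Then we divide treated by control, and take that ratio as our estimate of the change in new COX2 per message.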